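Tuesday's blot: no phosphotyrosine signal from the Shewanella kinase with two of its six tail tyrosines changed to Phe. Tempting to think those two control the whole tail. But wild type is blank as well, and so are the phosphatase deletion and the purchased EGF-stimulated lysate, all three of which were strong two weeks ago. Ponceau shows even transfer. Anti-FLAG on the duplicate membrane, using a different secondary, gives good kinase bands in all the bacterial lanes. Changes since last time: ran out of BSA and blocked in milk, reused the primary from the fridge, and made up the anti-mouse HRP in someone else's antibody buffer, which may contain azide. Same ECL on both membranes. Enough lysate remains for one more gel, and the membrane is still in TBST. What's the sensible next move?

Reprobe the membrane you have and save the lysate. The blank EGF control means detection failed, so the blot says nothing yet about those two tyrosines. Azide inhibiting the HRP is my first suspect, followed by milk, which can suppress phosphotyrosine signal, and then tired primary. The FLAG blot clears the ECL.

1. Spot 1 µL each of the suspect secondary and a fresh azide-free dilution onto scrap nitrocellulose and add ECL. If only the fresh one glows, blame the buffer. If neither does, replace the stock.
2. Whichever glows, wash the membrane well and reblock for an hour in 3 to 5% BSA in TBST, borrowing some if necessary.
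3. Incubate overnight at 4 °C in fresh primary in BSA, typically at 1:1,000.
4. Wash, add working secondary at about 1:5,000 in fresh TBST for an hour, then wash and develop.

If the controls stay blank, strip gently and reprobe, or try the FLAG duplicate after stripping. Run the last gel only once a dot of EGF lysate gives a signal.

When the controls return, compare mutant with wild type relative to FLAG. A mutant that is still blank would then be interesting, though it could reflect impaired kinase activity or antibody site preference as well as control of the tail.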